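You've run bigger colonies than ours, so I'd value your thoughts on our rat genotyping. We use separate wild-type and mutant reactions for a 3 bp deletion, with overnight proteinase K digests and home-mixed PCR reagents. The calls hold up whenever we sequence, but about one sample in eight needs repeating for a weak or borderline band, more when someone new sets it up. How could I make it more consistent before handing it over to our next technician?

I'd start by standardising the DNA input and trying a commercial hot-start Taq master mix. Your calls are right, so the design is probably sound. Variable crude digests are the likeliest cause of weak bands, and the extra trouble for newcomers points to pipetting or setup time. Hot start helps with the latter, but choose a mix without proofreading activity, which can erase allele discrimination.

Check your recipe's magnesium before switching. If it is around 0.8 to 1.0 mM, that may be deliberate, since a wild-type primer can amplify a 3 bp deletion at the usual 1.5 mM. At such low levels, small errors in MgCl₂ or dNTPs, which bind magnesium, can weaken bands, so premix them in large batches. Labs differ on whether hotter annealing can replace low magnesium, so confirm that homozygous mutants stay blank in the wild-type reaction with any new mix.

Use one 2 mm ear punch in a fixed volume, say 100 µl, and digest at 55°C as usual. Inactivate at 95°C for 10 to 15 minutes, since surviving proteinase K destroys Taq. Spin, dilute the supernatant tenfold, and add 2 µl to a 20 µl reaction. Keep single-use aliquots of premixed primers, and make up mixes with 10% extra.

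To find what matters most, run eight troublesome lysates neat and diluted tenfold with both the old and new mixes. Improvement on dilution means inhibition, weaker bands mean too little DNA, and improvement with the new mix implicates the reagents or setup. If faint bands appear in the wrong allele's reaction, raise the annealing temperature or drop a few cycles. Either way, run a gradient with the new mix on known genotypes and choose the middle of the working range.

If the overnight step is a nuisance, HotSHOT is quick and consistent. Heat the punch in 75 µl of 25 mM NaOH with 0.2 mM EDTA at 95°C for 30 minutes, then add 75 µl of 40 mM Tris-HCl. If repeats stay above a few percent, a probe or KASP assay reads both alleles in one well, and outsourcing can be economical for a small colony.

For the handover, include an internal control amplicon in each tube, and all three genotypes plus water in every run. Write a one-page protocol with photographs of acceptable and repeat-worthy gels, then have the technician call a dozen known samples blind.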